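A compound that barely raises interferon signaling in brain tumor cells is easily dismissed as feeble. Yet if the cells are fed human platelet lysate, that immune alarm may be ringing already. Nobody knows which ingredient sets it off, but the noise probably makes real responses look small.

Plant biologists can be similarly fooled. They send an enzyme to put methyl tags on DNA introduced into a leaf, and nothing changes, even though that DNA needs the tags to work. The leaf has probably attached them itself. Both experiments start closer to the finish than anyone intended.

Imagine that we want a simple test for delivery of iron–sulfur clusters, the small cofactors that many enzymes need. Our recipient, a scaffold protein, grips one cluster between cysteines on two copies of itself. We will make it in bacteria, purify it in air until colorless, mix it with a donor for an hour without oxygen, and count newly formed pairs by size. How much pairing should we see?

This test reads a change from a starting point that is merely assumed. Whenever the environment can produce that change first, even a powerful treatment looks idle. Bacteria and buffers could act as the lysate and the leaf do, this time by supplying a substitute: an invisible metal such as zinc that clasps the same cysteines. We might see no new pairs and reject a perfectly good donor.

Although the evidence is narrow and the metal unidentified, a colorless scaffold can indeed emerge fully paired when its empty form is single. So establish that form first. Soak the protein overnight at room temperature in the metal-binding agent dipicolinic acid, at 100 mM in 25 mM MOPS, pH 7.0, and see whether its size halves. Check that a properly folded version lacking the bridging cysteines stays single. Then remove the agent and confirm that adding clusters without oxygen produces colored pairs. If all three agree, offer the donor the stripped protein.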